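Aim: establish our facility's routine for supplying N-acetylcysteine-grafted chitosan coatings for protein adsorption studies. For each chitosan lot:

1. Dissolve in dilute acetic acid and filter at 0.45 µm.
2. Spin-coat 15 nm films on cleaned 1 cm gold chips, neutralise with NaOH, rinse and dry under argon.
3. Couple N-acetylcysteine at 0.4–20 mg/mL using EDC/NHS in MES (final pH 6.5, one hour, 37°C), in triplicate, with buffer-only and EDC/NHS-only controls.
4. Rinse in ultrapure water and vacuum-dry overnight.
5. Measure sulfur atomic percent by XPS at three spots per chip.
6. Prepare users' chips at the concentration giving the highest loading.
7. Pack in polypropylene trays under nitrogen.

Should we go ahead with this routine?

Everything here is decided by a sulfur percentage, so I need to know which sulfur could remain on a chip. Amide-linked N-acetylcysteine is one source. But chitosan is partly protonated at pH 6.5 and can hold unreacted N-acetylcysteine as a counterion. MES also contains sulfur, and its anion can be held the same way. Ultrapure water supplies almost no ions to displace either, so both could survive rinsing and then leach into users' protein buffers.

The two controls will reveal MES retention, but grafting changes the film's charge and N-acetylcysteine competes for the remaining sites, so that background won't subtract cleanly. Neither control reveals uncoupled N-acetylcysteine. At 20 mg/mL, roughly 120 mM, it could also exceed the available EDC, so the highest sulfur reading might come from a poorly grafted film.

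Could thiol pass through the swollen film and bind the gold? Very probably, since 15 nm of swollen polymer is little barrier to a small molecule. What then happens to the film? Chitosan is only adsorbed, whereas a thiol bonds strongly to gold, and the upper concentrations supply far more than a monolayer needs. N-acetylcysteine could therefore take over the surface and release the chitosan. XPS samples roughly the top 10 nm, so an intact film hides the interface, but a thinned one exposes sulfur on the metal. The highest reading could come from the most damaged coating, and neither control contains thiol to show this. Subtracting gold-bound sulfur would not help users, whose proteins would still meet patches of thiol-covered gold. I can't say at what concentration this would begin, so integrity has to be checked before loading is compared.

I would adopt the routine only with two changes. First, quantify Au 4f in the same spectra and reject any concentration where gold rises clearly above the buffer-only control. Among the remaining films, choose the lowest concentration at which sulfur near 164 eV levels off, which also leaves out MES near 168 eV. Second, wash all chips in phosphate-buffered saline before the water rinse to displace retained counterions.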